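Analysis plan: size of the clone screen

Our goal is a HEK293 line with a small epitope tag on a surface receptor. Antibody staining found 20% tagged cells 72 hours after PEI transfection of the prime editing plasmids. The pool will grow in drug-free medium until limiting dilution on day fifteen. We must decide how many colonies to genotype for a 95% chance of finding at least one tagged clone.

Edited fractions tend to fall after 72 hours in such pools, probably through delivery toxicity, though evidence is sparse. We will therefore stain every third day and calculate n = ln(0.05)/ln(1 − f), using the fraction f at plating. A fall from 20% to 11% would raise the requirement from 14 colonies to 26.

Sorted, recovered positives and negatives, mixed equally, will show whether the tag itself slows growth. If the screen becomes impractical, we will transfect more gently or integrate a selectable editor under CAG instead of CMV, checking its expression before replacing an apparently weak guide.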